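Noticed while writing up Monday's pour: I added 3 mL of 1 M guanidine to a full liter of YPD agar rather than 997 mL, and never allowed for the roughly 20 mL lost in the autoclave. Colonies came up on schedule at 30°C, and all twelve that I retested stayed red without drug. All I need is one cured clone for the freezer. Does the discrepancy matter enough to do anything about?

No, it doesn't matter, and there's no need to repour. Adding 3 mL to a full liter gives 2.99 mM, and losing 20 mL brings that to about 3.05 mM. That's within 2% of your target, and curing is routinely done at anywhere from 3 to 5 mM. Twelve clones staying red without drug also shows that the plates did their job.

Pick a well-isolated, uniformly red colony of normal size from a drug-free plate. If you haven't already, patch it on YP glycerol, since guanidine can induce petites and you don't want one as your only stock. Grow it overnight in YPD and freeze it in 15 to 20% glycerol at −80°C. You can run the patch alongside the overnight and keep the plate of other clones until it has grown.

In the notebook, record the volumes you actually used and call it approximately 3 mM.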